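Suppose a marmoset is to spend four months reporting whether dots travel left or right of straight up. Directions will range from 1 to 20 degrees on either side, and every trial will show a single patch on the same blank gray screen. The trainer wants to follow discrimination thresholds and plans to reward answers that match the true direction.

**What is the usual reward rule, and when does it fail?** It rewards the physical direction. When context biases perception, this contradicts what is seen, and simulated learners with separate criteria for each context shift them until the measured bias disappears.

**Does that conflict arise here?** It does not. A lone patch on an unchanging blank screen supplies no biasing context, so physical and perceived direction agree apart from noise.

**What should the trainer do?** The trainer should reward the true direction as planned and fit ordinary psychometric curves for thresholds.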